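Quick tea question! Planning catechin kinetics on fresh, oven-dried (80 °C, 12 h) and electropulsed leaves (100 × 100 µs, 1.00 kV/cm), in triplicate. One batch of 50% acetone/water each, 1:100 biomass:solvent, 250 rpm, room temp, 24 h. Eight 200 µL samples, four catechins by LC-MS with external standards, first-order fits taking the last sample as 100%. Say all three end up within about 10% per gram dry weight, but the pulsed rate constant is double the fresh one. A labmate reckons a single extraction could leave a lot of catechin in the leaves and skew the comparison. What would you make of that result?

Your labmate's concern comes from standard tea assays, which use repeated extraction of dry, ground leaf in small solvent volumes. They rely on the solvent reaching the cells, the catechins dissolving readily and the enzymes being inactive, so it's worth asking how your leaves compare.

Catechins dissolve well in 50% acetone, and at 1:100 the liquid held in the leaves is only a few percent of the total. Adsorption would have to be strong to retain much more, and aqueous acetone is good at disrupting polyphenol binding to proteins and cell walls. Fresh leaves do have intact membranes and a cuticle, but acetone breaks down membranes and you are allowing 24 hours. If access still limited the yield badly, fresh leaves should finish well behind the dried and pulsed ones. Their agreement argues against that. A similar retained fraction in all three would lower the absolute yields without changing the rate comparison.

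Fresh and pulsed leaves also retain polyphenol oxidase, which could consume catechins and make a curve level off early. However, the acetone should curb its activity, and losses large enough to double the apparent rate constant should leave the pulsed endpoint far below the others. A gap of 10% is too small. Likewise, if the fresh leaves are slightly short of their plateau, calling their last sample 100% makes them look faster, which understates the benefit of pulsing.

I'd take the result at face value: pulsing roughly doubles the extraction rate, halving the time to reach a given fraction, with little change in the final extractable amount. That fits easier diffusion out of permeabilised cells. Report the endpoint as the 24-hour extractable yield. You would only need to re-extract the residue if you wanted to claim total catechin content.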